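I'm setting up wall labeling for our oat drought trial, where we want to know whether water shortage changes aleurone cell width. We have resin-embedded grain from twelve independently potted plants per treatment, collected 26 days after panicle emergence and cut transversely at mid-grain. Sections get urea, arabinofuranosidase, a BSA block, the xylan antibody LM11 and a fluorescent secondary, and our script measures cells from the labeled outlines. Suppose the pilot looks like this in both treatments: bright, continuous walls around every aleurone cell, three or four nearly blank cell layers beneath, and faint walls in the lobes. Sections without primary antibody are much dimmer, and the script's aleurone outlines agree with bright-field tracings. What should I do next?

The measurement is aleurone cell width, and the pilot shows continuous outlines around every aleurone cell in both treatments. The much dimmer sections without primary argue against autofluorescence or secondary binding as the main signal, and agreement with bright-field suggests that the script is finding real boundaries.

The blank layers beneath could contain little xylan, or their xylan could be masked by mixed-linkage glucan or remaining arabinose. Longer digestion or added lichenase might reveal them. However, those walls do not enter the measurement, and each aleurone cell already has its inner boundary labeled. Their darkness would matter for a claim about wall composition, which this trial is not making.

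Much weaker digestion or more dilute antibody would eventually break the outlines, perhaps unequally between treatments. Much stronger treatment cannot make a closed outline more complete, and could raise background or light up neighbors that confuse the script. The present conditions seem to sit comfortably between those failures. Excess exposure could thicken walls and shrink apparent cell interiors, while overly thick sections could blur their edges, but the matching tracings make a serious error of that kind unlikely.

Sampling much earlier would catch cells still expanding, and sampling much later would add shrinkage from drying. Drought can hasten development, so a difference at 26 days may partly reflect stage. That limits the conclusion to width at the same age, but gives no reason to alter the staining. Cutting consistently at mid-grain controls position along the grain, and twelve separately potted plants provide true replication, provided that cells are not counted as independent.

I would fix the protocol and script as they stand and run the full trial, comparing treatments on one mean width per plant. My two precautions are to balance coded samples from both treatments across staining batches and to measure the same anatomical regions in every grain. I am confident that this labeling is adequate for the width question.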